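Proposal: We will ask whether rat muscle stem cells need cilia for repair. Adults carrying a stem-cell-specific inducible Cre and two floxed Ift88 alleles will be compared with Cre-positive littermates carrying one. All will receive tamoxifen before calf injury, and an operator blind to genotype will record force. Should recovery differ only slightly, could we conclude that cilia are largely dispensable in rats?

Review: Operator bias is the customary objection to force recordings, but your blinding answers it. My concern is that the reference group carries a milder version of the manipulation. Any effect that a supposed blank shares with the test is lost on subtraction. In assays of virus particle capture by engineered bacteria, particles lacking the targeted envelope protein still stick, probably through sugars on other proteins, and treating them as zero makes capture look weak.

Your blank is a rat whose stem cells lose half their Ift88 gene dose. If that slows healing, a slight difference could mean either that cilia hardly matter or that both groups are impaired. You might report a species difference that does not exist.

In adult mice, deleting one Ift88 allele in these cells can lower ciliation and regeneration, so heterozygous controls make the knockout look milder. The size of that deficit is uncertain, and in rats it is only a suspicion. Please make tamoxifen-treated, Cre-positive +/+ littermates the reference, and analyze heterozygotes separately. Measure force and the percentage of ciliated stem cells per animal in all three genotypes. Then calculate (control − heterozygote)/(control − knockout) to estimate the share of any deficit that your original comparison would conceal. Do not merge heterozygotes with controls merely because a small sample shows no significant difference.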